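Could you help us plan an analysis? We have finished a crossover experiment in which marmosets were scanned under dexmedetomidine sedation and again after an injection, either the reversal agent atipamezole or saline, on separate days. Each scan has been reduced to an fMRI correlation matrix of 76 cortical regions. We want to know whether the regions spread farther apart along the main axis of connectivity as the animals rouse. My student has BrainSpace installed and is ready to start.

Write down your settings before comparing injections, paying most attention to kernel and density. The customary 10% density leaves you about eight connections per region, and the customary normalized angle kernel compresses differences in similarity. That combination can miss a real change in gradient range.

1. Make the primary analysis diffusion map embedding with a cosine kernel, 10% density and alpha 0.5. Alpha matters little.
2. Also run normalized angle at 10%, 50% and 90% density, entered as sparsity 0.9, 0.5 and 0.1. Include denser cosine runs, although the gains may not add.
3. Confirm that every affinity graph is connected, since fragmentation can inflate range. If any splits, raise density for all scans.
4. Calculate the first gradient's maximum minus minimum, and compare changes within animals under identical settings.
5. Report standardized effect sizes for every variant, without selecting by p-value.

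This advice rests on limited animal evidence, so check that the direction agrees across settings and that expansion follows atipamezole but not saline. A null result under the defaults alone would settle nothing.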